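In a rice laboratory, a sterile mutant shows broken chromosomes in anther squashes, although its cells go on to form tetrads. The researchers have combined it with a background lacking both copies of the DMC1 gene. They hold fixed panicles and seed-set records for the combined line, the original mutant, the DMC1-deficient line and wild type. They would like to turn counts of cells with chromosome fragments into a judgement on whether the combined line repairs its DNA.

A fragment enters the count only when two things happen: a break remains unrepaired, and the resulting piece moves far enough away to be seen. Let d be the fraction of cells with unrepaired breaks, and v the probability that such a cell displays a fragment at a given stage. Ignoring preparation artefacts, the observed fraction is f = d × v.

A low f can therefore reflect either successful repair or poor visibility. At metaphase I, each chromatid lies bound to its sister, which can act as a splint. Thus v may be well below one, and 24 neat univalents say little about d. Centromeric cohesion survives the first division and is released at anaphase II. Only then should v be at its highest and f come closest to d. This reasoning requires damaged cells to reach that stage, and fails if they arrest.

The procedure follows from this.

1. Sample anaphase II to early telophase II in all four genotypes, aiming for 50 or more cells each from several plants. Do not pool them with metaphase II.
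2. Obtain f for each plant by dividing cells with fragments by cells examined. Whole chromosomes that segregate unequally are not fragments.
3. Tally fragments and bridges per cell too, because f saturates at one and can miss partial repair.
4. Repeat separately for metaphase I and anaphase I. Subtract early f from late f, using plants as replicates. A larger difference than in the DMC1-deficient line suggests damage was concealed.
5. Infer restored repair only if late f is near that line's value and breaks demonstrably form.
6. Check that seed set approaches that line's level. If it is itself sterile, this check cannot distinguish the outcomes.

The splint model is untested and rests on limited Arabidopsis evidence. Breakage of unresolved links could also raise late counts. No borrowed value of v can therefore replace scoring both divisions in rice.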